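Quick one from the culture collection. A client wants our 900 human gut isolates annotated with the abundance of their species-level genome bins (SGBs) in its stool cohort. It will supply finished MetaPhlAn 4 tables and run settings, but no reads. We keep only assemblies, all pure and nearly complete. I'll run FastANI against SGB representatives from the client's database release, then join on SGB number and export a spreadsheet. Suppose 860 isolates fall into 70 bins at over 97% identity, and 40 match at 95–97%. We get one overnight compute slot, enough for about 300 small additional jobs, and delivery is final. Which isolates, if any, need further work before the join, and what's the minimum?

We normally trust FastANI for this because species bins are defined by whole-genome similarity, at roughly 95%, and pure, nearly complete assemblies suit that comparison. Contamination and missing sequence are therefore minor worries, and using the client's release removes version drift. But the join needs something further, namely that the bin nearest to a genome is also the label under which its reads get counted. MetaPhlAn assigns that label through marker genes, and it reports some closely related SGBs together under one group identifier.

So we could place an isolate correctly at 99% identity and still join it to nothing, because its bin is reported under another number or lacks usable markers. The spreadsheet would make that look like absence from the cohort. Checking only the 40 borderline isolates would miss this risk, which can affect whole bins among the 860. Those 40 do carry an extra risk, since near a species boundary their marker content may disagree with their closest representative.

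We cannot reprofile the stool, but we can turn our assemblies into simulated reads and see what the client's pipeline calls them. Doing all 900 exceeds the slot. Isolates above 97% to the same representative should usually behave alike, so one per bin reasonably covers the 860, while the borderline isolates each need their own run. That makes 110 jobs, comfortably within budget. More ANI comparisons would not test the marker step at all.

Before joining, profile simulated reads from one isolate per bin plus all 40 borderline isolates, using the client's MetaPhlAn version, database and settings. Join on the labels those 110 jobs return, including group labels, extending each bin's result to its members. Mark missing or ambiguous calls as unresolved, never zero abundance. We can be fairly confident in this mapping, though an untested member could occasionally differ.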